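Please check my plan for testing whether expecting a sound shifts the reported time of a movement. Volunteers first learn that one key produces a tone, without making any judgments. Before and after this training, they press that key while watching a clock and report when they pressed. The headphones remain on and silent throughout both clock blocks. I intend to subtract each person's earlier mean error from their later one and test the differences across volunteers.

Mean shifts become ambiguous when a trial contains both an action and an outcome, because occasionally reporting the wrong one mimics attraction between them. Your clock trials contain only the press, so there is no tone time to report by mistake and no need to model such reports.

Go ahead with the subtraction and a one-sample t-test, and give the mean change with its confidence interval. A positive value means presses were reported later after training. A group trained without tones would help separate expectation from practice.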